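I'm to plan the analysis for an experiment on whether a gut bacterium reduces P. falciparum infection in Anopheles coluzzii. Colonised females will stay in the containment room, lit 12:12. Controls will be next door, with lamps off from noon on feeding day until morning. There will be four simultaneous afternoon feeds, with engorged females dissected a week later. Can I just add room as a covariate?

Each room holds only one treatment. When two factors always change together, the data contain nothing with which to tell them apart, whatever terms I fit.

Here, having no bacterium also means having a dark feeding day. That should raise the control counts, and I would credit the gap to protection by the bacterium.

So a covariate won't do. Darkness around the meal increases oocyst prevalence and intensity in this species, for unknown reasons, despite matched feeding times and similar meal sizes. I'll ask for identical enclosures for everyone, dark from three hours before feeding to about 18 hours after, with both groups in the containment room. Then I can fit prevalence as binomial and counts as negative binomial, with feed and cup as random effects.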